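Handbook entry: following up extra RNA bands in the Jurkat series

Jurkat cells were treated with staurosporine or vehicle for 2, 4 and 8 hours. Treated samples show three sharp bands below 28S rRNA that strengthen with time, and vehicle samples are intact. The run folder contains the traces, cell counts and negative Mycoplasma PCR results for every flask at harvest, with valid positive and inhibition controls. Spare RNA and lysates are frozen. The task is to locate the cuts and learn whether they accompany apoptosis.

Sharp bands after drug treatment can mislead when a culture carries Mycoplasma, which can turn diffuse rRNA breakdown into a discrete pattern. Here the harvested flasks themselves tested negative in a controlled assay. Treat the bands as candidate cleavage products and map them in the usual way.

1. Size each band against the ladder at every time point. Constant positions suggest preferred cutting sites, and the order of appearance may reveal intermediates.

2. Integrate all abnormal signal and divide by the summed 28S and 18S areas. Keep the same boundaries and normalize to the matching vehicle sample, so that time points are comparable. List any sample too degraded to score, because omitting it would understate the effect.

3. Run spare RNA on a denaturing gel and blot with probes for each end of 28S. This shows which fragments come from that molecule and which end they retain. Try internal and 18S probes for any band left unassigned.

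4. Map the new ends by primer extension or by adapter ligation and sequencing. Migration gives only an approximate length and cannot identify the cut position.

5. Blot the lysates for cleaved caspase-3 and PARP. Apoptosis can generate discrete rRNA fragments, and these markers show whether its timing fits.

6. Repeat the treatment with and without a pan-caspase inhibitor, including an inhibitor-only control. Loss of the bands would support dependence on caspases, which timing alone cannot establish.

7. In that repeat, measure sub-G1 DNA, follow counts against starting numbers, and check regrowth after washout. These establish cell death independently of the RNA.

8. Report the mapped sites and their relation to apoptosis. Name a nuclease only after testing it directly, since a cut position does not identify an enzyme.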